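## Two "GABAergic" drivers have different patterns

In late Drosophila larvae, VGAT-Gal4 labels the brain's growth-regulating insulin-producing cells (IPCs), whereas Gad1-Gal4 does not. Each overlaps only partly with GABA staining. Getting the same size phenotype with both therefore does not establish a requirement in GABAergic neurons, or even in the same cells.

Sex-lethal (Sxl) knockdown with either driver makes female larvae lighter. Sxl acts in IPCs to promote female growth, so VGAT-Gal4 likely works at least partly through them, although it could instead work through brain neurons shared with Gad1-Gal4.

## Test the IPCs directly

Knock your gene down with Ilp2-Gal4. Because this IPC driver also weakly labels some nerve cord neurons, repeat with the IPCs subtracted, using Ilp2-lexA::VP16 and lexAOP-Gal80 to protect them from knockdown. Weigh the sexes separately against matched no-RNAi and no-LexA controls. Rescue shows a requirement in IPCs, but does not locate another driver's effect. Subtraction may need a recombinant line and can be incomplete in about a fifth of larvae, so verify protection by staining for your protein.

Do this even if insulin signalling looks normal. In young larvae, Ilp2 retention, phospho-Akt and FoxO localisation can all miss an IPC contribution to size.

If IPCs and Gad1-Gal4 cells each account for a partial effect, combine the drivers and compare with single-driver and pan-neuronal knockdown. A stronger effect than either alone supports additive contributions.

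## Check whether your driver includes IPCs

Before assigning a broad driver's size phenotype, cross it to UAS-CD8::GFP. Stain for Ilp2 when growth first diverges and in late third instar, with Ilp2-Gal4 and reporter-only controls. This reveals expression only.

If IPCs are unlabelled, earlier expression remains possible, so confirm that knockdown leaves your protein unchanged there before skipping subtraction. If they are labelled, first try extending the subtraction to this driver. Rescue implicates IPCs. If rescue is partial or absent despite verified protection, map the driver's other cells.

## Decide which cells to name

These patterns are established in third-instar larvae for one VGAT-Gal4 line and Gad1-Gal4 (Bloomington #51630). Check other lines and stages separately. The functional mapping holds for Sxl and larval mass at 29°C. Larval wing disc growth does not need neuronal Sxl, although IPCs still influence it.

Controlled pan-neuronal knockdown is enough to claim that a gene acts in neurons, and verified tsh-Gal80 tells you whether nerve cord knockdown is needed. For either "GABAergic" driver, name the cells by that driver, as in "required in Gad1-Gal4-expressing cells". Call the requirement GABAergic only after showing that the GABA-positive subset is responsible.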